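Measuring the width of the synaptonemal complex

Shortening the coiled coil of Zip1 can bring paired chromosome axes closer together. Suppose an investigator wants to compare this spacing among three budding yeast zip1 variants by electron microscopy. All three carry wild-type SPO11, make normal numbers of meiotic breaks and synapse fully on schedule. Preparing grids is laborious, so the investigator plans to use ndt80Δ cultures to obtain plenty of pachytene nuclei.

Arrest is appropriate here. It misleads when the amount of synapsis is compared among break-poor mutants, because a long prophase lets some catch up far more than others. Those comparisons require NDT80 cells staged by Red1. These variants already have normal breaks and complete synapsis, so there is no shortage for extra time to remedy.

Proceed with the ndt80Δ cultures at a common temperature, harvesting once pachytene nuclei have accumulated. Measure the distance between axes along clearly synapsed stretches, exclude polycomplexes, and compare the average spacing across independent cultures.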